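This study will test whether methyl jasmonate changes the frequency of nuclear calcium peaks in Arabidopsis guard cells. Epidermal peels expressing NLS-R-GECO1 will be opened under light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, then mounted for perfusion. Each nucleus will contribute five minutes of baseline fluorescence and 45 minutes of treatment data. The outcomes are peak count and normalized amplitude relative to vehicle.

The opening buffer's 20 µM CaCl₂ can itself elicit nuclear fluctuations, which 50 mM KCl does not prevent. These would inflate counts and raise baseline fluorescence (F₀), shrinking (F − F₀)/F₀. We will therefore analyse only peels opened in full buffer and then recorded, through baseline and treatment, in that buffer without CaCl₂. Because supporting evidence is limited, full-duration vehicle recordings in both buffers will first verify that omission quiets the nuclei. If jasmonate responses require external calcium, treatment with calcium will be compared against calcium restoration alone.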